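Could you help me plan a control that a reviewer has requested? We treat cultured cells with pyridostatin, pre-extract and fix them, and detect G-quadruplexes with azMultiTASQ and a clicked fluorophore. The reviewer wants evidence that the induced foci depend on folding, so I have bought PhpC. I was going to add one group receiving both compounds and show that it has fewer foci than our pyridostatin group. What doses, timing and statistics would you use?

Add a PhpC-only group as well, because your interpretation will depend on it. In cells prepared your way, PhpC can increase foci without any ligand, by about half in the nucleus and over fourfold in the cytoplasm. Your combined group could then look no lower than pyridostatin alone even if most of the ligand's effect were blocked. The mechanism is unknown and the evidence is slim, so let your own control show how large the shift is.

1. Run vehicle (V), pyridostatin (L), PhpC (P) and both (PL) side by side in several independent experiments.
2. Give 20 µM PhpC for one hour, add pyridostatin, and wait another four hours. Try 2 µM pyridostatin first, and settle on the lowest subtoxic dose that gives a dependable increase. A high dose may overwhelm PhpC, which is a weak binder.
3. Pre-extract, fix, incubate with 20 µM azMultiTASQ for one hour, and perform the click reaction.
4. Keep nuclear and cytoplasmic counts apart, mask the nucleoli, and use the same thresholds for all groups in an experiment. Draw faint cell borders manually.
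5. Use each experiment's mean counts to obtain L/V and PL/P, which are the ligand's effects on the two backgrounds. Divide the second by the first to get R, and test log R against zero across experiments.
6. Conclude that there is suppression only if L/V is clearly above one, R is below one, and PL − P is smaller than L − V. That last check matters because a raised baseline shrinks fold changes anyway. Make sure, too, that overlapping foci have not flattened the counts.

Show the reviewer P/V separately, and do not rest your case on PL being statistically indistinguishable from P. For supporting evidence, repeat all four groups with γH2AX, which PhpC alone is not expected to shift. You may need around 10 µM pyridostatin for that stain.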